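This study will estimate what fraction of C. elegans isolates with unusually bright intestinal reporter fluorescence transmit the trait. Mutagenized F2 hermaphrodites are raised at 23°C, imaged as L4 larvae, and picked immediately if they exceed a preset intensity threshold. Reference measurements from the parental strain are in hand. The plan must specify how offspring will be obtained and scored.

Sperm depletion would complicate recovery if selection occurred around adult Day 4, warranting an early FUdR pulse and subsequent mating. These candidates are picked at L4, with their entire reproductive period remaining, so standard selfing will be used. Each will be placed alone on seeded, drug-free NGM, and its progeny will be imaged at L4 beside parental controls. Transmission will be reported as the number of lines that again exceed the threshold divided by the number yielding scorable broods. Sterile isolates will be listed separately.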